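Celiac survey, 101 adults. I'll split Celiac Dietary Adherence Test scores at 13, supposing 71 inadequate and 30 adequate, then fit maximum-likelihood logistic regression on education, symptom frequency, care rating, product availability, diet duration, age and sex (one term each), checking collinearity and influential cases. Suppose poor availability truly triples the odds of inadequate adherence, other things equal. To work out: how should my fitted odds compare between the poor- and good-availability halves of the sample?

The fitted odds of inadequate adherence should be roughly three times as high in the poor-availability half, holding the other predictors fixed, with wide sampling scatter.

The smaller outcome group has 30 people, giving about four per predictor, so does small-sample bias spoil the estimate? Maximum likelihood does push coefficients away from zero, but severe inflation needs sparse cells or near-separation. Here availability splits the sample evenly, and the effect is moderate. A plausible table has about 41 inadequate and 10 adequate with poor availability, against 30 and 20 with good availability, so no cell is close to empty.

As a rough estimate, the log odds ratio might be inflated by 10–15%, turning 3 into about 3.3–3.5. That shift of 0.1–0.2 log units is small beside a standard error of roughly 0.5, and the effect being estimated is real by assumption.

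I'll fit the model as planned and expect an odds ratio around 3. A typical 95% interval would run from roughly 1.2 to 9, although some samples would give one that includes 1.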